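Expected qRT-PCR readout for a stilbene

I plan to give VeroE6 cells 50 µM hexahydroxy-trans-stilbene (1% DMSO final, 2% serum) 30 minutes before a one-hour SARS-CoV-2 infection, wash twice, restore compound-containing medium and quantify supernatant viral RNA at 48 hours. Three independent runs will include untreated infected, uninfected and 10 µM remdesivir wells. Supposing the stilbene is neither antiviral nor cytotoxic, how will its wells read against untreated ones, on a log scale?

The stilbene wells should read essentially the same as the untreated infected wells, with a difference near zero logs and within ordinary replicate scatter, roughly 0.3 log10 or one PCR cycle.

An inactive, non-toxic compound leaves entry, replication and release unchanged, so both sets will accumulate abundant supernatant RNA by 48 hours. Both are washed alike, and leftover inoculum will be small beside the newly made virus.

The stilbene wells do also contain 1% DMSO, which the untreated wells lack. To change this reading, the solvent would have to shift viral yield severalfold. VeroE6 cells generally tolerate 1% for two days, and any modest metabolic effect would barely register here: even a 30% fall in yield is only about 0.15 log10.

By comparison, 10 µM remdesivir should lower viral RNA by roughly two or more logs, and uninfected wells should be at or below the detection limit. Across the three runs, the stilbene points will cluster with the untreated ones at the top of the plot.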